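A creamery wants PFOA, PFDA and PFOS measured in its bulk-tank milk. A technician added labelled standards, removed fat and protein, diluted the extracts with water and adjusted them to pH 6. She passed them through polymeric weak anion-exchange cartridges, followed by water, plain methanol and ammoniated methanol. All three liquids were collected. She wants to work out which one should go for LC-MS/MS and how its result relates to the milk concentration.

A fraction contains an analyte only if its solvent overcomes whatever holds that analyte on the sorbent. At pH 6, these acids are anions and the cartridge's amines are protonated, so both ionic and hydrophobic attraction operate.

Write the amount loaded as L = W + M + B + R, for the water, methanol, basic eluate and retained residue. Water overcomes neither attraction, so W is small. Methanol weakens hydrophobic binding but leaves the ionic binding, so M is also small. Ammonia neutralises the amines, making R small. B is therefore approximately L.

This reasoning can fail with magnetite coated in primary-secondary amine, which releases long-chain PFAS into organic solvent alone. With those particles, an acetone wash would be the fraction to analyse. The technician used weak anion-exchange cartridges, however, and these retain the acids through methanol.

She should submit the ammoniated methanol as usual, in fluoropolymer-free vials, alongside routine blanks and spikes. The concentration is the calibrated native-to-labelled amount ratio, multiplied by the amount of standard added and divided by the mass of milk.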